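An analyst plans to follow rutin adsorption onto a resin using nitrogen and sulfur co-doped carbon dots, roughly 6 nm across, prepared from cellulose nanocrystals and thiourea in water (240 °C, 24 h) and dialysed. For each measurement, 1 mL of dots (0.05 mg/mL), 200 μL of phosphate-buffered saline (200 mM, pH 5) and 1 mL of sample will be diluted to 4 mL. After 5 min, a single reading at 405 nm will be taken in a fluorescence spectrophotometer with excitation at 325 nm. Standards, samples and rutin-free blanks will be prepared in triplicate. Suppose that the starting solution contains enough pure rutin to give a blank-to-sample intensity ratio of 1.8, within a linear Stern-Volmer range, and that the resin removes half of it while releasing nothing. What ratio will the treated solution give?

Let's start with the Stern-Volmer line, F0/F = 1 + Kc. Our starting ratio of 1.8 makes Kc equal to 0.8, so halving the rutin should make it 0.4. Now imagine we get a misleading result despite tidy blanks and triplicates. What could those have missed?

One candidate is that rutin absorbs at 325 nm and shades the dots, which a rutin-free blank cannot reveal. This inner filter effect probably supplies a good part of the apparent quenching. However, it also tracks rutin concentration and acts equally in the standards. Even if it were the whole mechanism, with a purely exponential response, halving the rutin would give the square root of 1.8, about 1.34. That is a modest shift, and we are told that the response here is linear, so we have no reason to apply it.

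The other candidate is that the resin treatment changes something besides rutin. Leached absorbers would be invisible to a blank that never met the resin, but our resin releases nothing, and the starting rutin is pure. A pH shift could alter the dots' brightness, since phosphate buffers weakly at pH 5. We would need an appreciable change in acid or base content, though, and simply adsorbing largely neutral rutin should not cause one.

So we halve the part of the ratio above one, and the treated solution should give about 1.4. Its fluorescence will be about 71% of the blank, up from about 56% before treatment.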